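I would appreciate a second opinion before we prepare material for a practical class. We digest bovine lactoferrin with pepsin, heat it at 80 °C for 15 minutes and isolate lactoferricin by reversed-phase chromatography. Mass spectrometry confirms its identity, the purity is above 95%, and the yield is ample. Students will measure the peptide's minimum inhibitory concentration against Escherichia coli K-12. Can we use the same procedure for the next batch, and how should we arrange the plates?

Yes, keep your procedure. Stopping pepsin with heat is a concern when the material being judged is a whole lactoferrin digest, whose activity may depend on larger fragments or on several peptides acting together. Your students will test purified lactoferricin, which tolerates this heating. The other components are removed on the column, so their condition has no bearing on the result.

Make the batch as before, confirm its identity and purity, and determine the peptide content of the stock. Have each group prepare a twofold dilution series in the same broth and add the same standardised inoculum to each test well. Include a growth control, uninoculated broth and a control containing the peptide's solvent. Agree on the incubation time and inhibition endpoint beforehand so that the groups can compare their readings.

Students should report the lowest concentration that meets that endpoint, expressed as purified peptide. Groups that differ by a single dilution are within the normal variation of the assay.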